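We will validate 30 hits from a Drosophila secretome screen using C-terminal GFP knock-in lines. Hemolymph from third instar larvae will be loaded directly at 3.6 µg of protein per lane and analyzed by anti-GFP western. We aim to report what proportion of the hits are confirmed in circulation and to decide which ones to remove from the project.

Before judging any hit, we will measure the blot's miss rate on several known circulating proteins carrying the same knock-in tag. Our working expectation is that around half or more will be missed, so the raw confirmation rate could make a good screen look poor. One positive control would conceal this.

The known proteins will be run beside an untagged line at 3.6 µg and 18 µg. Only bands of the predicted size that stand out from background will count. We will report the detected fractions of hits and known proteins together, at matched loads. Similarly low fractions would make assay misses a possible explanation, while confirming no undetected hit. Controls still absent at 18 µg will go to GFP immunoprecipitation.

Is heavier loading or enrichment certain to restore the bands? No, neither has a demonstrated benefit here. Faint bands might emerge, but GFP might instead be cleaved off or disturb the protein.

If one load reveals nearly every control, we will adopt it and weigh blanks more heavily. If many remain absent, blank hits will be retained as inconclusive until assayed another way.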